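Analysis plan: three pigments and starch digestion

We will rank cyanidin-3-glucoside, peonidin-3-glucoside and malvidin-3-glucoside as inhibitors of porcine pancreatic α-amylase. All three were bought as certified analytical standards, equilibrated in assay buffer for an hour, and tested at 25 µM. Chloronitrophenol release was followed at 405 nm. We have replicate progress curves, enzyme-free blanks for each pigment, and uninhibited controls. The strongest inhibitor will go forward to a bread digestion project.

These curves arise as the enzyme frees a yellow product, whose absorbance adds to the pigment's own. A blank-corrected slope therefore tracks the reaction rate, provided that the product gives the same signal in every well.

That condition is in doubt with black carrot preparations, even HPLC isolates, which can inflate apparent product release enough to hide inhibition. Co-purified compounds are the suspected cause, and a null result from such material needs a non-optical check. Our samples, however, are commercial monoglucosides at a low concentration, for which absorbance and calorimetry rank alike. We will use the usual analysis.

1. We will fit the initial linear portion of each curve and subtract its blank's slope.
2. We will calculate percent inhibition as 100 × (1 − sample rate/control rate).
3. We will rank the means, with confidence intervals, and report unresolved differences as ties.

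Because findings on anthocyanins vary among labs, we will confirm the order with fresh solutions. We will claim no inhibition constant or mechanism from one concentration.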